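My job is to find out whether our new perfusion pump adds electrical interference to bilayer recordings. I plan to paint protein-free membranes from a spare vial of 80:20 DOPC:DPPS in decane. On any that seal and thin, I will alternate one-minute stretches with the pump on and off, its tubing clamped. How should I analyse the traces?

Slow drift could mimic a pump effect, but alternating deals with that. I do notice an ingredient being carried in a poor solvent for it, which can leave the product different from the recipe. These membranes may well lack much of their DPPS. In a study of chain packing, that would force me to dry the lipid on from water and add decane last.

My question concerns the pump, though, and each membrane is its own control. Its composition is the same with the motor running or stopped. I will paint as usual, compute a power spectrum for every stretch, and compare adjacent pairs within each membrane, looking for peaks that come and go with the pump.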